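A plant engineer would naturally assume that a bigger chromatographic peak at taxadiene's position means more of this drug precursor. However, boosting the upstream enzyme HMGR raises a native leaf compound with nearly the same retention time and the same main ions. The apparent gain can be wholly false.

An enzymologist may similarly assign an RNA to an upstream start site by its length, after omitting a nucleotide to stop transcription. Polymerase starting downstream can slip past the stop and make an equally long product. Both workers have pooled two species because their measurement gives each the same address.

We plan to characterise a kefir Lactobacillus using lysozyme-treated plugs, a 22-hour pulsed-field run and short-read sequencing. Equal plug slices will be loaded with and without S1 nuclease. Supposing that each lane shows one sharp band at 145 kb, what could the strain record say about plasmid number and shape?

The band corresponds to the peak or the RNA length, and a linear plasmid is the expected species. As with HMGR, the treatment itself can supply a companion: S1 opens a circle lodged in the well, which then runs with the visible plasmid. Two replicons would be recorded as one. Alternatively, the visible plasmid could itself be circular, since some circles band untreated. The result fixes a minimum count and leaves shape open.

1. From the gel alone, write "at least one plasmid of about 145 kb, possibly linear; co-migration not excluded."
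2. Design a specific Southern probe for every candidate replicon. Include those with shorter assemblies, since linear plasmids can assemble short.
3. Transfer both lanes without trimming the wells. A retained circle hybridizes at the well without S1 and at 145 kb with it.
4. Digest with a single cutter whose site is distant from the proposed ends. Accept linearity if two shorter fragments result; one full-length fragment indicates a circle.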